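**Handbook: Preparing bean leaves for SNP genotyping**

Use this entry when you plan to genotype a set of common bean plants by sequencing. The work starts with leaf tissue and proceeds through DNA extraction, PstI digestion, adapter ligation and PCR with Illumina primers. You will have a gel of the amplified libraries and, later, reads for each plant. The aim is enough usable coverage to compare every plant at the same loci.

Total leaf DNA can give these libraries a dominant product near 90 bp. It resembles dimer but comes from mitochondrial template, which adjusting adapters leaves in place.

1. Resuspend ground leaf in 800 μl of 100 mM Tris-HCl (pH 8), 50 mM NaCl, 0.5% Triton X-100 and 1% β-mercaptoethanol. The detergent is included to release organelle DNA.
2. Spin at 200 g for 10 minutes, discard the supernatant and extract the pellet, so that the library starts from nuclear-enriched DNA.
3. After digestion and ligation, amplify with primers long enough to anneal at 72°C. Use 95°C for 2 minutes, 24 cycles of 95°C for 20 seconds and 72°C for 20 seconds, then 72°C for 5 minutes. This targets partial primer annealing, the likely mechanism, although a short adapter-ligated mitochondrial fragment remains possible.
4. Inspect for the band, then select 200 to 500 bp from the pool on 2.5% agarose as a further safeguard.

Enrichment and two-step PCR suppress the product together. Their separate contributions are unsettled, so do both.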